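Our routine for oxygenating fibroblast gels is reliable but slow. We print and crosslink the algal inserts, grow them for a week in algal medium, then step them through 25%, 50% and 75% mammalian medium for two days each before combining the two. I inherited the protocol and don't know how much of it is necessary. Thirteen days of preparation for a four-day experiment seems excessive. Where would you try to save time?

I'd cut the six days of medium stepping first. Algae generally adjust to moderate osmotic changes within hours to a day or two, so three stages may be more than yours need.

Split one print batch between the full protocol and these alternatives, with three inserts each:

- Grow for seven days, then give one day in 50% mammalian medium. This eight-day version is my best bet.
- Grow for seven days and transfer directly, which tells you whether stepping matters at all.
- Grow for three or four days, then give one day at 50%. If oxygen output falls short, print at two to three times the cell density next time.

Compare oxygen output in the final medium, at your usual temperature and light, on days one and four of co-culture, since inserts can stay green while producing little. Check fibroblast viability on day four too, and repeat the shortest schedule that matches the original before adopting it.

If you later try dropping the growth period altogether, keep a five-minute soak in algal medium straight after crosslinking. Without it, strontium-crosslinked Scenedesmus can die over several days in RPMI-based medium, though your system may differ.

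If your strain does need gradual steps, run them during the growth week, which still saves about six days. Starting a batch every week also removes most of the waiting, provided you use the inserts at a consistent age.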